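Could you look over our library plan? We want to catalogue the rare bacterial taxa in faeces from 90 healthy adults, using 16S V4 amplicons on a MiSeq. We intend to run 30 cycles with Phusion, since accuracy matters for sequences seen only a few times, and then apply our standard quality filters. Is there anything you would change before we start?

Choose the enzyme by measured chimera formation, because chimeras can masquerade as rare taxa and UCHIME can miss up to half. Despite fewer base errors, Phusion can produce roughly eightfold more chimeras than AccuPrime on a simple V4 mock at 30 cycles. Stool may rank enzymes differently.

Amplify a known mock with Phusion, AccuPrime and KAPA HiFi at 25 and 30 cycles, and score chimeras against its references using mothur's seq.error. Switch if chimeras clearly fall while yield holds and denoised errors stay acceptable. Then process everyone identically, using the fewest cycles that yield enough.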